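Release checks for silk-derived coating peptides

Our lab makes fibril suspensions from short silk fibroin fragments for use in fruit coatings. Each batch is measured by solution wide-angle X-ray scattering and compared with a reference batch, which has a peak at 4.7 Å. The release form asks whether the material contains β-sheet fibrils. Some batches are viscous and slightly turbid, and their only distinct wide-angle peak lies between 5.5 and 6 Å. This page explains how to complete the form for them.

Failing these batches as "not β-sheet" could discard material full of β-sheet fibrils. Strands can keep their normal separation in a lattice that gives no 4.7 Å reflection.

1. Confirm the spacing with d = 2π/q and enter "packing differs from reference." The peak may arise from stacked sheets, which can lie closer than the textbook 8–12 Å.
2. Decide secondary structure by amide I infrared in D₂O, first removing any trifluoroacetate because it absorbs in this region. A strong, narrow band near 1620 cm⁻¹ supports sheets regardless of the X-ray pattern.
3. Keep concentration, acidity, counterion and age the same for both measurements, because assemblies can rearrange over days.
4. Obtain cryo-EM images and small-angle data to establish that fibrils are present.
5. If the band and fibrils are found, enter "β-sheet fibrils, differently packed." Label stacking provisional, as the precedent is limited and confirmation needs diffraction from aligned material.
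6. If the band is missing, investigate other conformations, because this peak alone does not prove β-structure.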